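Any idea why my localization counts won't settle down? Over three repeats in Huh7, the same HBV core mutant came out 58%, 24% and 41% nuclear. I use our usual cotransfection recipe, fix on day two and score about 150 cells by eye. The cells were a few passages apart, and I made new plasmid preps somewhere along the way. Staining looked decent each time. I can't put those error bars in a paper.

My best bet is that your transfection mix changed with the new preps. Counting 150 cells gives only about ±8 percentage points at 95% confidence, so this is more than sampling noise. I'd consider these causes, in order:

- Prep quality or concentration errors can shift core expression and its ratio to the other plasmid. That matters especially if the partner supplies polymerase, which tends to hold core in the cytoplasm. If yours does, start below a fifth of the core plasmid's mass and check a few lower doses, since that limit is only a rough guide. Check the preps by fluorometry and on a gel, then aliquot one batch of each.
- Core localization varies with cell cycle and time, and even wild type can be nuclear early or at low expression. Seed counted cells, transfect at about 70% confluence and fix at the same hour, since "day two" leaves a lot of room.
- Scoring by eye drifts, particularly for mixed cells. Use a DAPI mask and a cytoplasmic ring to measure intensity ratios in random, unsaturated fields.

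Start by rescoring all three repeats blind in one sitting. If the counts converge, it was the scoring. Otherwise, run old and new preps side by side, each with core plus empty vector and with your usual mix, keeping total DNA constant. If they agree, compare sparse and dense wells, then try a fresh thaw.

For the paper, run three or four independent repeats under the settled conditions, each with wild type at the same doses, and plot the paired results. The difference may hold even when the percentages wander.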